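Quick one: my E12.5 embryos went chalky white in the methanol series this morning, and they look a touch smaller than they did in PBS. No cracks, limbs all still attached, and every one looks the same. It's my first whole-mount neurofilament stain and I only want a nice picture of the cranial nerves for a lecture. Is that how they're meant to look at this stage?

Yes, that's exactly how they should look. Methanol removes water and precipitates protein, so embryos turn opaque white and shrink a little. The whiteness disappears when you clear them, and you can store them in methanol at -20°C until you're ready.

A typical route from here is:

1. Bleach overnight in four parts methanol, one part DMSO and one part 30% hydrogen peroxide to reduce background.
2. Rehydrate gradually, then block overnight in PBS with 0.5% Triton and 5% serum from your secondary's host species.
3. Rock in primary for three days at 4°C, then in secondary for two, washing for a full day after each. Long washes do the most for a clean picture.
4. Develop with DAB if you're using HRP, then dehydrate fully in methanol for either type of label.
5. Clear in one part benzyl alcohol to two parts benzyl benzoate, using glass because it attacks polystyrene. Any lingering cloudiness usually means residual water, so return them to fresh methanol.

They're brittle while dehydrated, so move them with a cut-off pipette. For the lecture, a side view shows the trigeminal branches beautifully. If nerves from the far side clutter the picture, halve a spare head down the midline.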